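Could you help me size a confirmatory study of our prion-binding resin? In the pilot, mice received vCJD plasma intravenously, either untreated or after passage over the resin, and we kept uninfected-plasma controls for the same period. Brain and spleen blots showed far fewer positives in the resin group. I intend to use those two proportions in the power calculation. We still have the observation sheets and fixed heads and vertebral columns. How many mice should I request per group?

Rescore the pilot first, because an exaggerated effect would leave you underpowered. Plasma can cause prion deposits seen only on spinal cord immunohistochemistry, even in well-looking old mice, and transmissible illness without detectable abnormal prion protein. Immunostain cervical, thoracic and lumbar cord from every animal, and compare brain and cord lesions blind with your controls. Derive attack rates for blot positives, for all prion protein positives, and for those plus mice with unexplained neurological signs or lesions. Size the study for whichever definition needs the most mice, and budget for cord histology throughout.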